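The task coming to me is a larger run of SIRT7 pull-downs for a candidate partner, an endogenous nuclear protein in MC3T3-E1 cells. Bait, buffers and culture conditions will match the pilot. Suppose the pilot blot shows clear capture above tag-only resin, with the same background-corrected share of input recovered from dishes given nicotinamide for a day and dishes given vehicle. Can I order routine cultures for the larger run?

My reason for pausing is Osterix. With this same bait and cell line, little of it comes down from untreated cultures, and it is captured when the living cells get nicotinamide first. Because overexpressed Osterix from HEK293T cells binds strongly without that step, I wouldn't accept a transfected pilot as grounds for using ordinary lysate. I'd also hold off if all I had were a blank lane from untreated cells.

Neither describes the blot I'm supposing here. It uses the endogenous candidate from the cells I will actually grow, and it already includes both conditions. Capture is clear of the tag-only control in each, and equal once I account for their separate inputs. If untreated lysate were hiding binding, the nicotinamide dishes would give the larger fraction, and they don't.

For this pair under these conditions, then, pretreatment adds nothing, and I have no reason to subject the cells to a day of sirtuin inhibition. I'll order routine untreated cultures and scale up with the usual controls.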